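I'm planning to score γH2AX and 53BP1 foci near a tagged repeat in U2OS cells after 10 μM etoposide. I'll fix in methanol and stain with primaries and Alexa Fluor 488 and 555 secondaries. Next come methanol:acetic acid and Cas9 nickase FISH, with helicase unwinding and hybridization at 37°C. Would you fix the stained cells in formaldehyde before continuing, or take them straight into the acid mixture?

Best answer: Most people worry about heat ruining the staining during FISH, but yours never goes above 37°C.

I'd question the idea of protecting a signal whose loss you haven't seen. A readout can rest on a small, tough component that persists while much around it is destroyed. Tuberculosis sequencing offers an example: alkali separates DNA strands, yet cleaned alkaline extracts can work in a library method that needs them paired. Nobody knows exactly why.

Your acid does extract histones, but what the microscope needs is the attached fluorescent antibody. If you assume that goes too, you'll add crosslinks that probably impede Cas9, risking your locus signal for nothing.

Go straight in. Acid before staining largely wipes out γH2AX detection, whereas completed staining can come through without any crosslinker. Use fresh 1:1 methanol:acetic acid for 20 minutes at −20°C, followed by three PBS washes. Expect similar counts, possibly with poorer contrast and lower colocalization, so compare conditions only within one protocol.

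Other labs' results are mixed, so check your antibodies with methanol alone, acid first and acid last, across 0, 1, 10 and 100 μM etoposide. Acid last should reproduce the methanol-only response. Watch the low doses especially, and recount after FISH.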